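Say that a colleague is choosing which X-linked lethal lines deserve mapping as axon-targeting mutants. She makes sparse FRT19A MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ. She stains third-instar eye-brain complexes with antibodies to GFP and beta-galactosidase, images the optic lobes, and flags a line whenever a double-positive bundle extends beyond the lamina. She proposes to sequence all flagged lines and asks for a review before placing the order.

The order should wait, because a line with normal targeting can meet this criterion. Bolwig's nerve, the larval optic nerve, normally continues past the lamina. In this genotype it is GFP-positive despite Tub-Gal80, and Ro-tau-lacZ labels it too. It can therefore supply one apparent overshoot in every lobe, which is a large error with sparse clones. The second stain gives no protection against it.

She should rebuild the shortlist as follows.

1. Image the eye disc, optic stalk and lobe together. Images of the lobe alone do not show where an axon starts.
2. Identify the nerve first. It begins near the mouth hooks, crosses the eye-antennal disc without cell bodies there, and follows the stalk into the brain. Remove it from every count, but retain the specimen.
3. Score only axons that can be followed to GFP-positive cell bodies in the disc.
4. Assign cell types, using nuclear Senseless for R8 and Ro-tau-lacZ for R2-R5. An R8 axon is supposed to pass the lamina.
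5. Score wild-type FRT19A clones in parallel under identical rules. A few R2-R5 axons near the nerve enter the medulla even in wild type, so she cannot assume a baseline of zero.
6. For each genotype, divide the traced R2-R5 axons that pass the lamina by all traced R2-R5 axons.

To check the stock, she should stain several unshocked larvae of the full genotype with anti-GFP alone. Labeling confined to the nerve means that she can exclude it and continue. If nothing stains, she should confirm that the nerve is intact and that shocked siblings give labeled clones, then continue. Scattered disc cells suggest leaky FLP, while labeling of all photoreceptors calls for verifying that Gal80 is present. If she cannot run this check, she should treat the nerve as possibly labeled and follow the same steps.

She should then sequence the lines whose traced axons overshoot more often than those of the wild-type clones.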